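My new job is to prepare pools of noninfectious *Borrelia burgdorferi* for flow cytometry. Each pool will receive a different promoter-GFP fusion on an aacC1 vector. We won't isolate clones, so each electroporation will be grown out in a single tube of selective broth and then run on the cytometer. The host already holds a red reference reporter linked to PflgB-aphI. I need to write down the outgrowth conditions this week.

The natural first try is to combine the customary doses, 200 µg/mL kanamycin and 40 µg/mL gentamicin. However, PflgB-aphI can roughly quadruple gentamicin's minimum inhibitory concentration (MIC), to around 80 µg/mL. Untransformed hosts could fill my tubes and look like cells with silent promoters. I need at least 80 µg/mL gentamicin, with kanamycin unchanged.

Before making pools, I'll titrate the red host beside unmarked and aacC1 controls. Duplicate wells will get 100 µL of double-strength drug from a twofold series and 100 µL of cells at 20,000/mL. After at least four days at 34°C in 5% CO2, I'll check five dark-field views per well, then read the color several days later. The MIC is the lowest dose leaving red medium and nothing motile.

Doubling the host's MIC seems reasonable if the aacC1 control tolerates much more. That margin is unproven, so a no-DNA tube at equal density will accompany the pools throughout outgrowth. I'll also check for the construct by PCR, remembering that a positive pool could still contain untransformed cells.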